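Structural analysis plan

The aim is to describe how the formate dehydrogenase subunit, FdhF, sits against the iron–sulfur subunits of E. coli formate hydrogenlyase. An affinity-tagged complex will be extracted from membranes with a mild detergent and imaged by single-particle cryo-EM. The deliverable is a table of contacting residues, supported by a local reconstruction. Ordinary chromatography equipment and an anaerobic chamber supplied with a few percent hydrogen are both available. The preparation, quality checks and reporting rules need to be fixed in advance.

The complex will be purified in air. Although the chamber is the customary choice for an oxygen-sensitive enzyme, anaerobic purification under hydrogen leaves virtually no FdhF attached. Air gives partial occupancy, which suffices to resolve the contacts with HycB and HycF.

1. We will use a ten-histidine tag inserted after Gly-83 of HycE and grow cells by anaerobic glucose fermentation.

2. We will resuspend 10–20 g of cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, adding 50 µg/mL lysozyme, 10 µg/mL DNase I and protease inhibitors.

3. After two passes at 1.8 kbar, we will clear the lysate at 4,000g for 15 minutes and pellet membranes at 100,000g for one hour.

4. Membranes will be extracted for one hour in the same buffer with 0.5% lauryl maltose neopentyl glycol. Later buffers will contain 0.005%.

5. The extract will be loaded onto a 5 mL nickel column at 50 mM imidazole. After a wash of six column volumes, we will run a gradient to 1 M and collect at 70–300 mM.

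6. We will concentrate to 2–4 mg/mL, gel-filter and keep the earlier main peak, because the later one lacks the membrane subunits.

7. Imaging will require an 80 kDa band that co-elutes with the Hyc subunits and is identified as FdhF by mass spectrometry. Any buffer change will trigger a repeat of this check.

8. Particles will be classified for FdhF density, and the occupied class will be refined locally.

We expect roughly 20-fold less hydrogen uptake than anaerobic purification gives, impairment of the [NiFe] site and proximal cluster, and loss of HycC and HycD from some particles. Activity will not be an acceptance criterion, since even a high rate does not establish that FdhF is present.

We will proceed on confirmed FdhF content and report the table as contacts of the air-exposed complex.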